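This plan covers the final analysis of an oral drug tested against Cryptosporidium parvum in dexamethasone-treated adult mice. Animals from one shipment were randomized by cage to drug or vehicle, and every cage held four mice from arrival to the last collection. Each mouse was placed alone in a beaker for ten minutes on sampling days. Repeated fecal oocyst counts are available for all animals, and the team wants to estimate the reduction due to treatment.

A hasty report might wrongly discount low counts as an effect of isolating the mice. Weakened infection is a concern when immunosuppressed mice live alone. These animals lived in fours throughout, in both arms, and were apart only for collection, so the standard analysis applies without a housing correction.

We will average each animal's counts, retain zeros, take log(mean + 1), and compare arms using cage means. Provided the routine check shows that vehicle mice shed as planned, the difference and its confidence interval will be reported as the drug's effect.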